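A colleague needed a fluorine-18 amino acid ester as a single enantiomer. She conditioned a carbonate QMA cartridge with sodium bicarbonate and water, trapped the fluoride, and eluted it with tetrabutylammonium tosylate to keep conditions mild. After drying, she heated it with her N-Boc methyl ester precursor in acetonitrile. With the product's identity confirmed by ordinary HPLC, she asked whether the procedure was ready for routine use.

Her product may be nearly racemic. Heated, basic fluoride removes the alpha proton, and tosylate protects this precursor little better than hydroxide. She should change the precursor first. An N-Boc tert-butyl ester should keep much of its enantiomeric excess, and an N-trityl tert-butyl ester nearly all of it. She should also rinse the cartridge with water alone, because tosylate displaces basic anions and bicarbonate conditioning makes the eluate more basic still. The protecting group ranking rests on limited evidence, so she should check precursor and product by chiral HPLC.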